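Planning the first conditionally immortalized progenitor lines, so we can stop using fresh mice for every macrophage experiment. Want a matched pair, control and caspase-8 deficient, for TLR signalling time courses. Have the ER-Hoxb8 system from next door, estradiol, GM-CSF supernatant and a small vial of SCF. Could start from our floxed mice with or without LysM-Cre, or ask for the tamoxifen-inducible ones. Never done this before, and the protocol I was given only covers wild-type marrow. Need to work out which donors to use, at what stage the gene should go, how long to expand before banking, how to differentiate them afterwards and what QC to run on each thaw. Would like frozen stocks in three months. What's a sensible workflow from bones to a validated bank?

I'll use flox/flox donors without Cre and delete after immortalization, giving matched pairs. LysM-Cre risks selecting escapers in these lines, and tamoxifen also activates ER-Hoxb8.

1. Week 1: Prestimulate marrow from two or three mice for 48 hours in SCF (25 ng/mL, ideally with IL-3 and IL-6), then spinfect.
2. Weeks 2 to 5: Expand in GM-CSF and 1 µM estradiol until untransduced controls die. Freeze backups.
3. Weeks 6 to 8: Split, give transient Cre or mock treatment, and confirm deletion by PCR and blot, cloning if incomplete. Progenitors may need caspase-8, so if only escapers grow, bank undeleted cells and delete after differentiation.
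4. Weeks 9 to 12: Bank 20 vials each. Differentiate by washing out estradiol twice and giving 20 ng/mL M-CSF for seven days.

Each thaw gets mycoplasma, caspase-8, F4/80, CD11b and LPS response checks. Knockouts may necroptose during differentiation or TLR stimulation, so I'll track viability and include Nec-1s controls, in parallel wells only, since it can mask cytokine changes.

My fallback is primary flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF, avoiding flox/null, which may delete too early. This may not work in every lab, so check yield and deletion first.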